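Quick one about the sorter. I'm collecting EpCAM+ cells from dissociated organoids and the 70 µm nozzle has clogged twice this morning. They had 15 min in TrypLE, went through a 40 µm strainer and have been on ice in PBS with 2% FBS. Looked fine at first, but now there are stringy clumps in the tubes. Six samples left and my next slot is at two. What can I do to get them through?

Stringy clumps are most likely DNA from dying cells, so add DNase I with magnesium and refilter just before sorting. Try this on one tube first:

1. Spin at 300 g for 5 minutes at 4 °C. If the strands won't pellet, skip the spin and add the DNase and magnesium directly, since you could aspirate trapped cells.
2. Resuspend in about 1 ml of PBS or HBSS with 2% FBS, 100 µg/ml DNase I and 5 mM MgCl2. Leave out EDTA, which inhibits the enzyme. Add 10 µM Y-27632 if you have it.
3. Leave for 10 to 15 minutes at room temperature, because DNase is slow on ice, then pipette gently with a P1000. If the strings disappear, treat the other five.
4. Dilute to about 1 to 2 million cells per ml in the same buffer and return to ice. Add your viability dye, and pass each sample through a 35 or 40 µm strainer immediately before loading.
5. Ask the operator now for the 100 µm nozzle at about 20 psi, as the change needs setup time. It clogs less and is gentler on these cells. Have the sample line flushed too, and keep the flow rate low.

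If clumps survive the DNase, look at a drop under the microscope. Tight clusters mean incomplete dissociation, so wash out the serum, give them another 3 to 5 minutes in TrypLE at 37 °C, then quench and check whether EpCAM needs restaining. Cells caught in clear gel suggest leftover Matrigel, which an ice-cold wash should reduce.

If you can't find DNase by two, wash into calcium- and magnesium-free PBS with 2% FBS and 2 mM EDTA, dilute further and filter each tube at the sorter, accepting some loss. Run the most important samples first, and note which were sorted before the extra treatment if you're comparing RNA.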